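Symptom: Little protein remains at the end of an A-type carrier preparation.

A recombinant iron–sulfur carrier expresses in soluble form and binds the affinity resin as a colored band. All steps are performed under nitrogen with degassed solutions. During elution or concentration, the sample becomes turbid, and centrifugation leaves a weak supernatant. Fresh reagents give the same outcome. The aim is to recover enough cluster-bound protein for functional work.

Possible cause: The anaerobic conditions may not suit this protein, in which case stricter oxygen removal will not help. His-tagged mouse ISCA1 can precipitate without oxygen but retain a nearly complete, transferable [2Fe–2S] cluster in air, although its paralog ISCA2 does well anaerobically. The mechanism is unknown, other buffers might prevent it, and reports are mixed, so test your own construct.

Remedy: Unless the cluster is known to be oxygen-sensitive, divide one pellet between bench and chamber, keeping the buffers the same. Overlay the UV-visible spectra before considering yield. Iron content alone can mislead, because an oxygen-altered protein may still be loaded.

- If the spectra disagree, stay anaerobic and try other buffers.
- If they agree, take the route giving more cluster. For one [2Fe–2S] per dimer, this is moles of soluble monomer × occupancy / 2, where occupancy is the lesser of iron and sulfide per monomer.
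- If only the bench sample survives, identify the cluster independently, for example from Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cells.

Perform subsequent transfer reactions without oxygen in every case.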